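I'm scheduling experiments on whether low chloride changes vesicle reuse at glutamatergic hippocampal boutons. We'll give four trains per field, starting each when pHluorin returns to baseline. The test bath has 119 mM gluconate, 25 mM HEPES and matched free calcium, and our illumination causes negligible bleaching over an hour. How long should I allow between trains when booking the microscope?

Most people would worry about bleaching over four rounds, but your illumination takes care of that.

Your timetable does assume that a concentrated bath component has no say in recovery. Substances in large excess often hold back the process they are there to support. Enzymologists see this with fatty acid α-dioxygenases, which lose much of their activity in ordinary phosphate buffer, though nobody knows why.

Your vesicles will take in HEPES with each round. In low chloride their pumps probably stall before overcoming it, so you could wait for a baseline that never returns, and mistake the leftover signal for failed retrieval.

Gluconate with 25 mM HEPES leaves a plateau, even though the same HEPES is harmless in chloride. Lowering it to 5 mM, or using methanesulfonate, allows full reacidification, which is still slower than normal. Book a pilot with chloride, gluconate and methanesulfonate at both HEPES levels, switching solutions shortly before recording. Choose a low-chloride bath that recovers fully, check that it does so through four trains, and use its recovery time as the interval for every group.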